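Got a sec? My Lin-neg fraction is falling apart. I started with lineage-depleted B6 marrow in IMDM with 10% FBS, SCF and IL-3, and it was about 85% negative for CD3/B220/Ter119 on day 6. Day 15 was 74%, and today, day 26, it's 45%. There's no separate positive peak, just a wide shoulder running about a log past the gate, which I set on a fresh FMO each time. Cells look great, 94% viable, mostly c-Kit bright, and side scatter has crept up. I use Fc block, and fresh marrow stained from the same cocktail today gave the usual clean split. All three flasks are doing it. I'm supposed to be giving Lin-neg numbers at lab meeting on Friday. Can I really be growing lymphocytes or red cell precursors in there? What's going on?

Almost certainly not. You're most likely growing mast cells, which take over SCF/IL-3 cultures by about week four and are c-Kit bright and granular. They bind antibodies nonspecifically, probably through their granules, even with Fc block. An FMO can't show binding by antibodies it omits, so your gate calls these dim cells lineage-positive.

One run should settle it. Split a culture sample into unstained, lineage FMO, full stain, and an isotype tube (the full panel with each lineage antibody replaced by a control matched for isotype, fluorochrome and concentration). Include FcεRIα in its own channel, and gate live singlets. Add heparin alongside the Fc block to suppress the sticking, keeping an extra isotype tube without it. Titrate to the lowest dose that brings the isotypes near the FMO without dimming fresh marrow positives.

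Set the gate above the shoulder in the identically treated isotype tube, say at its 99.5th percentile, and check that fresh marrow positives still clear it. Gate on isotypes even if you can't get heparin.

An isotype shoulder that's mainly FcεRIα-positive and shrinks with heparin supports mast cell sticking. Otherwise:

- Check for dead cells and excess antibody. Titrate the cocktail on cultured cells, block for 15 minutes with anti-CD16/32 plus 5% rat serum, and wash once more. If you use streptavidin, try direct conjugates, since it can stick to mast cells.
- A shoulder in unstained cells means autofluorescence. Make your FMO from the same culture, and move lineage to APC if it's in FITC or PE.
- One appearing in the FMO means spillover. Check compensation if it tracks c-Kit diagonally.
- If the isotypes are clean, test each lineage antibody alone. If just one does it, try another clone or conjugate, and check CD19 or CD71 before believing in B cells or erythroblasts.

Should the flow remain ambiguous, a toluidine blue cytospin will show purple mast cell granules.

For Friday, I wouldn't present 45% as a real loss of Lin-negative cells. Give the isotype-gated number, split into FcεRIα-positive and FcεRIα-negative cells. Show the overlays from all three days with the side scatter, and flag days 15 and 26 as probable underestimates. Today's isotypes can't correct day 15, as each culture age needs its own.

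Mast cells are themselves Lin-negative, so even a corrected total won't measure progenitors. If those are what you want, harvest within the first week or so, add CD11b and Gr-1 to the cocktail, exclude FcεRIα-positive cells, and confirm with a colony assay.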